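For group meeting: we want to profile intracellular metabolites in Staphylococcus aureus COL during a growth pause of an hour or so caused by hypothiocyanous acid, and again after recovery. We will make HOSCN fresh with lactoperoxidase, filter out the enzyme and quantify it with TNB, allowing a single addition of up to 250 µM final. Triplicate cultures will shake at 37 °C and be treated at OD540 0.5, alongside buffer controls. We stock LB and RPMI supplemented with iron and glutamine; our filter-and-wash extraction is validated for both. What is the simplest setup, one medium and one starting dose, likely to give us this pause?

Our first instinct is RPMI, because rich broth can consume an oxidant before the cells see it. That would be decisive for hypochlorous acid, but HOSCN is much more selective for thiols and largely spares amines and methionine. Autoclaved, air-exposed LB should have little of its cysteine left in reduced form, so we would expect it to take only part of a dose near our ceiling.

Uninterrupted growth could also mean that the cells had destroyed the oxidant themselves. S. aureus has an HOSCN reductase, MerA, and at OD540 0.5 there is plenty of biomass to work through a single addition. The pause should last roughly as long as clearance and thiol repair take, and both need NADPH. RPMI normally supplies about 11 mM glucose to regenerate it through the pentose phosphate pathway, whereas LB has very little sugar. The chemically cleaner medium could therefore give the shorter pause, and we cannot compensate by going above 250 µM. That tips us toward LB and the top of our range.

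We should also consider whether leftover reagents could stall growth. Filtration removes lactoperoxidase, so generation cannot continue in the flask. Thiocyanate and any residual peroxide pass through, but diluted thiocyanate is benign, and this many catalase-positive cells should quickly dispose of modest peroxide carryover. Neither is likely to account for an hour.

Finally, killing followed by outgrowth of survivors would draw much the same OD curve as arrest and recovery, while filling our filters with leaky cells. HOSCN mostly causes reversible thiol oxidation and this organism tolerates it well, so the risk is small, although it would change the meaning of every metabolite we measure.

We will use LB with a single addition of 250 µM, plating for viable counts before treatment and during the plateau in the first run. We are moderately confident of a recoverable pause, and less sure that it will last the full hour.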